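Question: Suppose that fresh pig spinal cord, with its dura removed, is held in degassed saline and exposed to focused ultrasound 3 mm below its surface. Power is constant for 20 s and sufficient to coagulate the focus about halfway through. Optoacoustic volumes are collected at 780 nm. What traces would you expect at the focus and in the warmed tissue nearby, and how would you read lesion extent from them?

Model answer: The sample changes state while being measured. A smooth response to steady input can be extrapolated only while material properties stay put; afterwards, a newly changing factor may dominate.

Both regions should initially brighten as warming makes sound generation more efficient, and the nearby tissue should approach a plateau. In brain at this wavelength, however, the coagulating focus can dim while still being heated, probably because increased scattering deprives it of light. I would suspect the same in cord, with a turn near 10 s. The largest final gain could then lie outside the core and misplace the lesion.

Results in brain vary among laboratories, and coagulation raises the signal in some tissues, so the direction must first be established in cord with histology. If the fall is confirmed, extent should be read from interrupted heating. Average normalised traces in ellipsoidal shells of 0.25–0.5 mm, and fit A(1 − exp(−t/τ)) up to switch-off. Place the edge within the outermost shell showing a real rise, a break and a poor fit, provisionally R² < 0.95.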